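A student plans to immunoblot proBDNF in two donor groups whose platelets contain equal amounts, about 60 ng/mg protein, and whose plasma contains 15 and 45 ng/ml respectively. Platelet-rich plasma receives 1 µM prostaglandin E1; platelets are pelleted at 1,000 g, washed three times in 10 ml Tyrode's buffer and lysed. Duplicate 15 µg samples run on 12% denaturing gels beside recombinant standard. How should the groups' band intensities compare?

Let's follow proBDNF from blood to band. We start with two pools, and only the plasma pool differs between groups, so our first worry is that it travels with the platelets. Taking rough figures, 10 ml of platelet-rich plasma holds 150 or 450 ng in solution, and perhaps 5 mg of platelet protein containing 300 ng. If each spin leaves 100 µl behind, the first pellet retains at most about 5 ng from plasma. Three hundredfold washes reduce that to almost nothing.

Could plasma protein stuck to the platelets survive washing? Some will, but plasma contains roughly 70 mg/ml protein, so it carries only about 0.2 or 0.6 ng proBDNF per mg, against 60 in platelets. Even if a tenth of our lysate were plasma protein, the groups would differ by under 0.1% from that source. We would need strong, selective, wash-resistant binding to change this, and nothing here suggests it.

Next, we could lose proBDNF through platelet activation or cleavage to mature BDNF. Prostaglandin E1 restrains activation during collection, and cold lysis with protease inhibitors limits cleavage. Remaining losses should affect both groups alike. Losing whole platelets only reduces yield, because we load equal protein. On the gel, the precursor separates well from the roughly 14 kDa mature form, and the standard helps us identify it.

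We should therefore see essentially equal band intensities, each representing about 0.9 ng proBDNF (15 µg at 60 ng/mg). The threefold plasma difference should not appear on the blot.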